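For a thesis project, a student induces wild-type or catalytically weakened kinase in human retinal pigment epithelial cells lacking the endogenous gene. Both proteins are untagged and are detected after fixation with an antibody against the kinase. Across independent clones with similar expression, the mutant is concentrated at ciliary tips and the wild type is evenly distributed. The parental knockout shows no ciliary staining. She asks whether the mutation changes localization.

**1. When can accumulation seen only in a mutant come from its label, and could that be happening here?**

It can happen when a protein is made as a fluorescent fusion, especially if it is overproduced or enters a confined space. Many GFP variants self-associate weakly and could retain a mutant that reaches a higher local concentration than the wild type. Matched expression and replicate clones would not reveal this, so both proteins would need rebuilding with an unrelated monomeric tag.

These proteins, however, are untagged. Fluorescence is added by staining after fixation, so no label was present to hold the kinase at the tip in the living cell. She can proceed with the ordinary comparison and needs no new constructs.

**2. How should she measure the difference?**

She should stain the clones together and image them with identical, nonsaturating settings, using a basal body marker for orientation and an axonemal marker to select cilia independently of kinase signal. The blank knockout already supports antibody specificity.

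Next, she should plot intensity from base to tip, define tip and shaft regions consistently, and measure nearby background. From mean intensities, each cilium gives the ratio (tip − background)/(shaft − background), which is near one when there is no enrichment. Finally, she should summarize each clone and judge the difference between genotypes against the variation between clones.

**3. What may she conclude, and what comes next?**

If the mutant ratios are consistently higher, she can conclude that the mutation causes tip accumulation at this expression level. The images do not distinguish increased delivery from stronger retention or slower retrieval, so these are the next things to investigate. Staining an intraflagellar transport protein in another color is a useful start, because it shows whether the transport machinery accumulates along with the kinase.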